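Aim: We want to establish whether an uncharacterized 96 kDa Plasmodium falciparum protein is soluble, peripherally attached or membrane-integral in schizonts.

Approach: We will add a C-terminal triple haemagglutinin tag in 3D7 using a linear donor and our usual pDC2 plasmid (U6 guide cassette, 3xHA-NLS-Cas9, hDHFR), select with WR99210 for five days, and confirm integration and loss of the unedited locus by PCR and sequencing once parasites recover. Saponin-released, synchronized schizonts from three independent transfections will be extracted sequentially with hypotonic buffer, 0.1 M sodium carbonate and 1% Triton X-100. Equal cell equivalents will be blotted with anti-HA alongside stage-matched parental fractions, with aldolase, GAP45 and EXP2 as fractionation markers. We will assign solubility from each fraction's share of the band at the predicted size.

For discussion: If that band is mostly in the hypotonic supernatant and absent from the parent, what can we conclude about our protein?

Our protein is not the only thing we are giving an HA tag. The Cas9 on our usual pDC2 plasmid also carries 3xHA, and the parent never receives that plasmid. A band missing from the parent therefore depends on transfection, but it could come from either protein.

Size helps only partly. Intact Cas9 should run at around 160 to 170 kDa, well clear of our tagged protein at about 100 kDa. However, schizonts are rich in proteases, and a large protein with several domains can be clipped in the cell or during hypotonic lysis. A Cas9 fragment retaining the tag could run near our predicted size and might well be soluble. If our protein is scarce, even a little of that fragment could dominate the signal and make a membrane protein look soluble.

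We tend to treat the plasmid as gone once WR99210 is withdrawn. Episomes segregate poorly, so much of it probably will be, but five days of selection enriches for parasites carrying it, and nothing in our plan tests for its loss. PCR and sequencing of the locus rule out a faulty edit or a substantial unedited population, while saying nothing about Cas9. Our three transfections all share the same plasmid and could reproduce the same artefact. Likewise, GAP45 and EXP2 staying out of the aldolase fraction would rule out gross membrane carryover without identifying the HA band.

As the experiment stands, we could conclude that an HA-reactive species of about the right size is mostly soluble. It is more likely than not our protein, but that is too uncertain for an assignment.

We should therefore fractionate an edited clone from each transfection only after showing that it is negative by PCR for the Cas9 sequence. If the band persists in those clones and the markers behave, we can be confident that the tagged protein retained in saponin-released schizonts is predominantly soluble under these conditions.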